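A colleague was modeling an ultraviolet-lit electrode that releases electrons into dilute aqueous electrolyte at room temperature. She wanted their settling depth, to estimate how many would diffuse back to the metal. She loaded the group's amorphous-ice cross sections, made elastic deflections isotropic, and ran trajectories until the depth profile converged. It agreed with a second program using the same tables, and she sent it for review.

These depths are probably too large. Ice elastic values turn electrons too slowly for liquid water, particularly under 20 eV, and both programs inherit that weakness. No single scale factor cures every energy. Substitute liquid-derived mean free paths λ, using σ = 1/(nλ) with n = 33.4 nm⁻³, and sample deflections from the accompanying angular distributions. Since laboratories report mixed success, test the replacement against photoinjection distances below 2.5 eV and, at 8–14 eV, against the radiolysis root-mean-square separation of roughly 7–8 nm. Then recompute the returning fraction.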